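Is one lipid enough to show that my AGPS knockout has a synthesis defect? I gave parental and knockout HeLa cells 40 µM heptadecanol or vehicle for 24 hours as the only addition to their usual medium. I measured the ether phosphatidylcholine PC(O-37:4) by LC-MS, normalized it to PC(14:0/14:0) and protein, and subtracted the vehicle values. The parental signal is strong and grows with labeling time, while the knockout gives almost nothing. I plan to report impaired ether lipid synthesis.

Yes, that reading is sound. Ether PC can mislead when cells receive extra palmitate, which lowers its labeling in wild type and leaves it flat in cells lacking peroxisomal beta-oxidation, even as their ether phosphatidylethanolamine (PE) recovers. In that situation you would judge rescue by background-subtracted PE(O-39:7).

Your cultures received only heptadecanol or vehicle. Without added fatty acid, either marker detects a synthesis defect, and almost no incorporation is what AGPS loss should produce. Plot your normalized, vehicle-subtracted PC values for both lines in arbitrary units, and report the defect as planned.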